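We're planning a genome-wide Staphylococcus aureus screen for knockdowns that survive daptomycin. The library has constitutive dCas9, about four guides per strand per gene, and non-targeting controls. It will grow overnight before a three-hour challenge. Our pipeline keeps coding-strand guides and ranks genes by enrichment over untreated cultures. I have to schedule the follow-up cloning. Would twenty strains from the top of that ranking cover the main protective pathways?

Best answer: Before counting strains, look at the filter, which equates a less effective intervention with an ineffective one. When a response needs very little input, whatever remains can drive it. Calcium researchers meet this with mutant channels that flatten a standard entry assay yet let cells go on producing calcium spikes, probably because an undetected trickle refills their stores.

Your trickle is the mild repression from template-strand guides, and ribosomal genes respond to it. With dCas9 always on, strong guides against those genes will be lost before the challenge. The weak ones stay, and under bactericidal antibiotics in S. aureus they tend to become enriched as a class. Your ranking could therefore omit a major protective pathway however far down you clone.

Make a second ranking that treats template-strand guides as partial loss-of-function alleles for essential genes whose strong guides have vanished. Compare them with the non-targeting controls, and never average the strands. Then reserve several cloning slots for ribosomal hits, preferably genes last in their operons. Build inducible knockdowns, titrate them to 50–90% of control fitness without drug, and measure survival by colony counts.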